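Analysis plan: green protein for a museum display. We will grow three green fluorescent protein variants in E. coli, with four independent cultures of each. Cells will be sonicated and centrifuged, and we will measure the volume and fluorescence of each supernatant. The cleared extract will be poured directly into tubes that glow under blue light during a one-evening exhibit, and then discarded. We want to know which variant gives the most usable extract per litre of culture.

The primary outcome will be fluorescence recovered per litre. We will subtract an empty-vector blank from readings in the linear range, multiply by the dilution factor and supernatant volume, and divide by culture volume. Sonication and centrifugation settings will be identical throughout. Variants will be ranked by their means, and differences smaller than the variation between cultures will count as ties.

We considered whether sonication could mislead us. It can when the question is solubility, because fluorescent proteins can stay bright while aggregated, and sonication can disperse that material into the supernatant. Solubility is then better judged by extraction in a mild detergent such as B-PER, without sonication. That advice rests on practical experience and other labs' results are mixed, so anyone relying on it should check by lysing split cultures both ways.

Our extract only has to glow in a tube for an evening, and any fluorescent material we recover serves that purpose. We will therefore sonicate as usual, choose the highest-yielding variant, and report the result as recovered fluorescence.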